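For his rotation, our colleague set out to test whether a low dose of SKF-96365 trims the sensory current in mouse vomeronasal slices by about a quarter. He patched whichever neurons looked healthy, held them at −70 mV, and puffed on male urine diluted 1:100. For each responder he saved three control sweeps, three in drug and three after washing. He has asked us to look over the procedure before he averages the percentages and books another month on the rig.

The detail that matters is 1:100 urine at −70 mV, which usually yields only 2–4 pA. Losing a quarter of that means a change of 1 pA or less, close to the noise, so his percentages could neither establish nor exclude the effect in a given cell.

He has no need for a particular neuron type and should spend the month using 10 nM 17β-estradiol 3,17-disulfate (E1050). Responding cells can give about 500 pA, putting his expected change near 125 pA. The price is screening the apical layer, where perhaps a tenth of neurons respond, and possibly fewer than 1%. That amplitude has not been widely replicated and comes from mutant mice, so he should verify it in his first responders.

His control, drug and wash sequence can stay, with focal 5 s pulses and matched DMSO. Vehicle repeats should define recovery time, rundown and the coefficient of variation (CV). Three sweeps suffice only if CV × √(2/3) is below about 0.07. He can then report 1 − I(drug)/I(control) for each neuron that recovers.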